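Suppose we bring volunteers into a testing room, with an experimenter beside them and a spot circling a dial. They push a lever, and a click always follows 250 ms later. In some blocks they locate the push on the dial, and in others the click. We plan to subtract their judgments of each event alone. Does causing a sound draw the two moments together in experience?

Picture two volunteers. One hears every click 10 ms early. The other hears it as usual, but once in twenty-five trials gives you the time of the push. Their means are identical, so subtraction will never tell them apart.

In online keypress-and-tone tasks with mixed delays, a wrong-event model gives the best account of around a fifth of adults, even with separate judgment blocks. It can also come first in a pooled analysis while binding models describe most people better. We have supervision and a fixed delay, so we must check whether that carries over.

Draw each volunteer's histogram with nothing removed. For click judgments, compare the count 250 ms before the expected peak with the count 250 ms after it. An early bump alone suggests wrong-event answers, and two tails call for a lapse term. Mirror this for the push. Next, fit each volunteer with a no-change model, a mixture of the two events' baseline distributions, and causal inference, and rank them by AIC. Show the effect for everybody, then again without anyone the mixture fits best.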